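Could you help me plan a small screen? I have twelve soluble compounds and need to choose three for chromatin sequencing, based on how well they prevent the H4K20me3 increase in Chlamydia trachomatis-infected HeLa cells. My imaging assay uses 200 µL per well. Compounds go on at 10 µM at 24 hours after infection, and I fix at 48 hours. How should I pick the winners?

Most screens swap the medium for premixed compound or vehicle, but here that swap itself removes part of the methylation increase. The vehicle comparison stays fair while the assay window narrows unnoticed, making your candidates harder to separate from noise.

Keep each well's medium. Calculate the addition as well volume × final concentration / (stock concentration − final concentration), which gives 1.0 µL of a 2 mM stock. Mix that into about 100 µL drawn from the well, pipette it back and rock. Give vehicle wells solvent the same way.

Put untouched and fresh-medium-only wells on every plate, and run all conditions infected and mock-infected. With inclusions masked, record nuclear intensities and the percentage above twice the matching mock mean.

Before ranking anything, confirm that untouched infected wells are hypermethylated and that vehicle wells resemble them. This dosing route is a reasoned precaution, so it needs that check. The fresh-medium wells show how much window a swap would cost.

Then rank by reduction against vehicle, flagging compounds that also lower inclusion fluorescence. They may simply be antibacterial.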